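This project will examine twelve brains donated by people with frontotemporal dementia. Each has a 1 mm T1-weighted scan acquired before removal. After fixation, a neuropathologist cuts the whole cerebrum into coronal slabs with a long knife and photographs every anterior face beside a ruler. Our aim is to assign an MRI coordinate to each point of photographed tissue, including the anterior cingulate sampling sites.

A hasty analysis would assign each face one gently curved MRI surface and could put the cingulate sites at the wrong depth. The fissure opens or closes, and the hemispheres probably slip past each other during cutting. One stroke can therefore expose two different MRI levels. We will fit the sides separately and blend them.

**Preparation.** We will build a 3D mask of each hemisphere and reduce the photographs to 1 mm grayscale. The cost will be the summed Euclidean distance between modality independent neighborhood descriptors (MIND), which describe each pixel's similarity to its eight neighbors, in the photograph and resampled MRI.

**Fitting.** A bounded, gradient-free optimizer will run four stages per mask.

1. It will search rigid poses across about 20 mm of depth and 30° about each axis, refining the best from coarse to fine.
2. It will estimate a 3D affine transformation.
3. It will fit in-plane shifts at 32 evenly spread control points, interpolated with Gaussian radial basis functions.
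4. It will release all three displacement components together, letting depth replace false in-plane corrections. We choose depth bounds of ±8 mm, because displacements can reach 6 to 7 mm and a 3 mm cap would truncate them.

**Combination.** The final mapping will be T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). The weight will decline smoothly from one to zero across the midline, over a width that aligns the callosum without folding.

**Quality control.** We will overlay gray-white boundaries after every stage and inspect both sides and the midline after blending. Differing gyral patterns will prompt a depth review, as will Jacobians showing size changes well beyond 10%. Shear is inferred, blending has only visual support, and this weighting is untested, so we will report error at landmarks withheld from fitting.

**Histology.** Later sections will be refined linearly against MRI within about 2 mm of the face.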